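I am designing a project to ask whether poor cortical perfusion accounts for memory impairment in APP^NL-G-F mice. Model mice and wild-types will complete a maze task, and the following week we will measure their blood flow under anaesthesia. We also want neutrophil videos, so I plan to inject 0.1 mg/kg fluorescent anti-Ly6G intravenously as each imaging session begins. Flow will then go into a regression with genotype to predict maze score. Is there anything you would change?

I would change when you inject, because your regression needs flow from mice in the untreated state in which they ran the maze. That amount of anti-Ly6G pushes up cerebral blood flow in anaesthetised APP^NL-G-F mice within 1.5 hours, while wild-types show no detectable rise. You could end up pairing untreated memory scores with partly restored perfusion in just one genotype. That would narrow the flow gap and could distort how much of the memory difference you attribute to it.

Start each session with the resting flow measurement, and give the antibody afterwards for the videos. This adds a recording but keeps flow and memory data in the same animals.

Results on this aren't consistent between labs, so include a check. After baseline, inject some model mice with your antibody dose and others with as much vehicle by volume. Follow both for your standard imaging time. If the antibody group gains more flow, the label is affecting your predictor.

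Build the regression on each mouse's flow from before the injection.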